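A reader of next-day MRI scans might decide that little manganese tracer travels from mouse cortex to the brainstem. Yet targets there can brighten within hours and then fade, probably because clearance overtakes supply. Whenever a signal turns over faster than it is sampled, darkness says little about what came before.

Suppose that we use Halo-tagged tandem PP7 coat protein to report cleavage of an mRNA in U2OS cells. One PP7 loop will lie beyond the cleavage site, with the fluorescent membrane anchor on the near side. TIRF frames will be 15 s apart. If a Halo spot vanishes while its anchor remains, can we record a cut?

Like the brainstem, a loop can receive its label and lose it between images, so this rule would overcount cuts. Unlike the tracer pulse, binding recurs, which lets us watch for a return. Although affinity is nanomolar in vitro, visits in these cells average about 3.6 s, and signal loss usually means dissociation.

1. Confirm dwell on an uncleavable reporter, using 1 nM ligand and 0.3 s frames.
2. For scoring, use 100 nM ligand and image every 2 s in 5 min windows.
3. Count one visit of at least 8 s as positive.
4. Compare positive fractions with the uncleavable control, expecting only about half of even those mRNAs to qualify.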